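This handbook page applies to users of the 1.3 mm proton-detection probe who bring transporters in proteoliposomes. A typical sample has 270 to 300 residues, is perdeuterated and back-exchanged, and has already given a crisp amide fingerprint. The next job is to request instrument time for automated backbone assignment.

1. Request the six standard 3Ds plus one linking pair. Alone, the six may assign only a quarter of residues, because shared amide positions confuse carbon matching.
2. Test sensitivity, since long transfers lose signal.
3. If it suffices, add 4D (H)COCANH and (H)(CO)CACONH to link through two carbons together. Otherwise, add 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH to link through nitrogens. Either may give around twice the coverage.
4. Compare assignments from subsets before requesting more time, because these estimates are tentative and further spectra tend to add little.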